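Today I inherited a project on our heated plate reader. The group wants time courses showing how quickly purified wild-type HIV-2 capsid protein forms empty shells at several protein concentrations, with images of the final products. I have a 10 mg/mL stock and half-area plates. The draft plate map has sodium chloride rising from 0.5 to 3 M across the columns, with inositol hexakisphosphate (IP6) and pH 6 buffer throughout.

That map would probably buy me a plate of flat lines. It varies the amount of salt when the identity of the anion matters most. Even the 3 M column with IP6 is unlikely to assemble HIV-2 protein, yet 1 M glutamate should turn wells turbid in seconds to minutes. Either potassium or sodium glutamate will serve, whereas acetate is a gamble.

I am also moving to pH 7.0, where I expect cones and tubes. At pH 6, chosen for HIV-1 cones, I would largely be timing sphere formation.

My reference well will receive 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES and 2 µL of 50 mM IP6, each at pH 7.0, plus 1 µL of water. The 52 µL of protein goes in just before reading, for 200 µM. I will read at 350 nm for an hour at 37 °C, subtract wells lacking protein, and extend to several hours for stragglers. If the rise outruns the reader, I will drop the whole comparison to roughly 0.7 M glutamate.

The reader cannot distinguish shells from aggregates, and neither can a centrifuge. I will therefore adsorb 3.5 µL straight from each finished well onto a grid for 90 seconds, washing and staining with 2% uranyl acetate. Coverage is never even, so I will classify at least 50 particles over several areas and believe only large shifts. The leftovers go into tubes for a room-temperature spin, ten minutes at 16,000 × g, followed by a wash in full assembly buffer and a gel of total, soluble and pelleted material.

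Later wells can explore shape. Approaching 500 µM with a stronger stock should enrich cones, pH 8 should enrich tubes, and dropping IP6 should give slower growth of open tubes and sheets.

This unexplained effect rests on thin evidence, and experience elsewhere is mixed. I will keep one chloride column to test it, and retest for any interface mutant or other lentivirus.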